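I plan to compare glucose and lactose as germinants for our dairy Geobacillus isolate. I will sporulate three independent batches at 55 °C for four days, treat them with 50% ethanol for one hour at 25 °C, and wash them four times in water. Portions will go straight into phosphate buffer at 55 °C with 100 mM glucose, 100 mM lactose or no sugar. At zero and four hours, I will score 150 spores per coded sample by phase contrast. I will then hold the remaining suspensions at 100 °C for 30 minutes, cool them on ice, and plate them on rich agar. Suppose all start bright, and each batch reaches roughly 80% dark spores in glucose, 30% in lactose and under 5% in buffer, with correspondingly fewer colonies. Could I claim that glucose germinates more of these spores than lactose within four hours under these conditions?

A spore turns dark under phase contrast when its core releases calcium dipicolinate and takes up water, so your main measurement reports germination directly. With 150 spores per sample, the counting uncertainty is roughly seven percentage points either way, against a gap of fifty. Coding the samples and repeating the result in three independent batches leave little room for scorer bias or a peculiar preparation.

Could the handling have darkened them? Ethanol might alter their responsiveness, but they all start bright, and every portion has had the same treatment. Four washes should remove the solvent and leftover nutrients. Most tellingly, under 5% darken in buffer alone, so neither carryover nor four hours at 55 °C explains the response.

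The proportions could be distorted if germinated spores grew and multiplied, but washed spores in phosphate and sugar have almost no nitrogen for that. If some dark spores disintegrated, you would underestimate germination, and a large hidden loss in lactose would matter. Your plates address this, because those spores would also be missing from the heat-resistant count, and the colonies instead agree with the microscopy. Boiling can activate dormant Geobacillus spores as well as kill germinated ones, which makes absolute counts harder to interpret. However, it comes after the scoring and is applied to every suspension, so it cannot have created the difference you saw.

Lactose might contain a little glucose, or release some by hydrolysis, and that could account for part of its 30%. This would matter if you claimed that intact lactose triggers a receptor. It does not threaten your comparison, since it would tend to narrow the gap. Likewise, lactose might catch up overnight or perform differently after heat activation, but you have limited the statement to this preparation and four hours.

Yes, with those results you could confidently claim that glucose germinates more of these spores than lactose within four hours under these conditions. Run the experiment as you have described it.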